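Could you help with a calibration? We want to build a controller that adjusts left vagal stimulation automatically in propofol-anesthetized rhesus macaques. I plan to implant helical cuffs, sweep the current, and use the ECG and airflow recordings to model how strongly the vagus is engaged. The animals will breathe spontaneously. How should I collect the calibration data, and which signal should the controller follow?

Dissect the sympathetic trunk away from the vagus before you fit any cuff. On the left side in rhesus it ordinarily runs alongside, and sometimes the two are merged. Simply cuffing and sweeping could calibrate your controller on both nerves, whose opposing cardiac effects can hide each other.

Follow the trunk over roughly 3 cm of mobilized vagus, treating any gap as possible merging. Leave the sheath alone unless they are merged, in which case open it delicately to limit the risk to the fascicles. Keep the trunk out of every loop.

Collect 30-second trains of biphasic pulses, 100 µs per phase at 30 Hz, allowing at least 30 seconds for recovery and ascending within 0.2–2 mA. Above approximately 1 mA, expect respiration to drop by around half, beginning about 15 seconds in. The heart will do very little.

Should it accelerate, examine the cuff for sympathetic tissue, then reposition and repeat before closing. The evidence tying the two together is thin, but it justifies looking. Build the controller on respiratory rate from that checked placement, allowing for the delay.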